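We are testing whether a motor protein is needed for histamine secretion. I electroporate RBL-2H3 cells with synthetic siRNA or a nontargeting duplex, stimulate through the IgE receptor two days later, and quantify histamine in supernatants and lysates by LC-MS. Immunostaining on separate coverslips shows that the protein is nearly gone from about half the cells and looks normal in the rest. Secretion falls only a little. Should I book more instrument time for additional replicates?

Change the cell preparation first. Cells that retain the motor protein contribute histamine to every sample, concealing roughly half of the knockdown effect however precise the instrument is.

Co-electroporate each duplex, including the nontargeting control, with an empty plasmid carrying a mammalian neomycin-resistance cassette. The siRNA gives no resistance itself, but cells that take up plasmid tend to receive siRNA too. Prepare at least twice the cells you normally need. Leave them in drug-free complete medium for 24 hours, then expose all groups to 0.6 mg/ml G418 for 24 hours. That short exposure can leave close to nine-tenths of survivors carrying plasmid, while your knockdown is still active.

Remove dead cells by washing, seed matched numbers of viable cells, sensitize and stimulate. Express secreted histamine as a fraction of supernatant plus lysate histamine, with unstimulated wells for each duplex.

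The approach has not been widely validated, so repeat your staining with and without selection and check that selected controls still respond well. If many cells retain the protein, titrate G418 within the same window.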